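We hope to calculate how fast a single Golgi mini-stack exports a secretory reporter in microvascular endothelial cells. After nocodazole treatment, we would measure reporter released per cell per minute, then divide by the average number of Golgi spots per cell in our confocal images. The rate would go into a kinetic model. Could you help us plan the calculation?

Dividing by spots could make each stack look faster than it is, because nocodazole can leave endothelial mini-stacks paired. How often is unresolved, and labs get different answers, so don't adopt a standard factor.

Check your images for a population with twice the usual length and Golgi-marker intensity, and verify pairs at higher resolution. If they are real, try dividing secretion by estimated stacks, counting each spot as the nearest whole number of single-stack lengths, with a minimum of one. Treat that rate as provisional. Until you have checked, give your model export per object, labeled as such.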